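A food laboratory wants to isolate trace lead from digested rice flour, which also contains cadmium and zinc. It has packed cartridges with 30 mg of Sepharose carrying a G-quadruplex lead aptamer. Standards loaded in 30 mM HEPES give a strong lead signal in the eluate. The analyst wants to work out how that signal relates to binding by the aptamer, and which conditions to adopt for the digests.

Replace the HEPES with 5 mM MgCl₂ alone, at pH 6.0, for conditioning, loading and washing. The reason follows from where eluted lead originates.

Each fraction gives a recovery R = 100 × concentration × volume / mass loaded. Lead can occupy the folded aptamer (S) or background sites on backbone and support (B), so in the eluate, approximately,

R(aptamer) = S + B, while R(poly-T control) = B.

Dilute HEPES leaves background sites available to divalent metals. B is therefore large, and high recovery cannot establish S. Recovery reflects recognition only when B is small. Magnesium achieves this, probably by occupying those sites, although that mechanism is unproven.

Accordingly, run both cartridges at 4 °C. Condition with 5 mL, load 1 mL after checking its pH, and wash with 5 mL, since shorter washes discriminate less well. Elute at room temperature with three 250 µL portions of 1 mM EDTA, pH 6.0, pausing seven minutes each.

With standards, expect S + B near 80% and B near 10%, with most cadmium and zinc removed. Copper follows lead. Confirm these expectations with spiked digests.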